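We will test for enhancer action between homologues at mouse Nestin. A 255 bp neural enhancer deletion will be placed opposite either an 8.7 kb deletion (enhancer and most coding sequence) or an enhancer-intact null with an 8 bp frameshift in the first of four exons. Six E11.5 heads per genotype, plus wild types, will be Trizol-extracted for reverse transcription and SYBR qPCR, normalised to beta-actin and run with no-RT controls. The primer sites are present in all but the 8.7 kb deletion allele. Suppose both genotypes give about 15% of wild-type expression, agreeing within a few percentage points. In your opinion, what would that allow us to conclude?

The informative comparison is between two genotypes that each carry one enhancerless but otherwise functional Nestin allele, and differ in whether the homologue offers an enhancer. With the large deletion, all the signal comes from the enhancerless allele, so 15% of wild type is the unassisted baseline, roughly 30% of one normal allele's output. Full rescue by the opposite enhancer would raise the total to about 50%.

The primers also recognise the frameshifted transcript, so could surviving copies be mistaken for rescue? They could only add signal to the genotype with the intact enhancer, and there is no excess to explain. Nor could they hide a real increase. An early frameshift in a four-exon gene should trigger nonsense-mediated decay, and the matching values indicate that little of this transcript remains.

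You could conclude that the intact enhancer does not detectably activate Nestin on the homologous chromosome in E11.5 heads with these alleles. Any contribution is limited to a few percentage points of wild-type expression, and the enhancer acts essentially in cis.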